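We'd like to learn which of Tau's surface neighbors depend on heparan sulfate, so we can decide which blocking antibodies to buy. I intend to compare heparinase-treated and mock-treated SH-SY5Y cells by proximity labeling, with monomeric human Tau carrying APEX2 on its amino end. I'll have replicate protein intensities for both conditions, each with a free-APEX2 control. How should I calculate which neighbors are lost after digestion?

The calculation needs a bait that binds the mock-treated cells, and yours may not. Amino-terminal APEX2 can abolish Tau binding on this line even though the heparin-binding repeats lie far downstream. Both conditions would then give background, and their similarity could be misread as independence from heparan sulfate.

1. Rebuild the bait with APEX2 on the carboxyl end. That orientation gives efficient binding that increases with concentration.
2. Incubate mock-treated cells with the new bait, unmodified Tau or free APEX2, using about 200 nM of each for 30 minutes at 4 °C. Wash cold and blot alongside inputs and cells given no protein.
3. Continue if the bait is retained like unmodified Tau and above free enzyme. If it is much weaker, check its integrity before redesigning the tag and retesting.
4. Run the labeling. For each protein and condition, subtract the mean log2 intensity with free APEX2 from that with bait. Then subtract the mock enrichment from the heparinase enrichment.

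Choose antibodies against proteins that the validated bait enriches on mock-treated cells and that reproducibly lose enrichment after digestion.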